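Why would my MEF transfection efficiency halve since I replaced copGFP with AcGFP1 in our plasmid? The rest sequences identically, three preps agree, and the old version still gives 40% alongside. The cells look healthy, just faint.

Most likely you're delivering just as much plasmid but detecting fewer of the cells that take it up. AcGFP1 is considerably dimmer than copGFP, and MEFs are fairly autofluorescent, so the weaker expressers slip below your threshold. Healthy, faint cells across three preps fit that well. Even closely related GFPs can give different percentages, so keep the reporter identical whenever you compare vectors.

To check, cotransfect each version with the same small amount of an mCherry plasmid, about a tenth of the total DNA, and run flow at 24 to 48 hours with mock and single-colour controls.

- If the red percentages match and green is weaker with AcGFP1, delivery is fine. Plot green against a neighbouring channel in green-only samples and gate diagonally to separate dim positives from autofluorescence. For microscopy, use phenol red-free medium and a longer exposure.
- If green is very weak even in strongly red cells, check that the swap preserved a good Kozak context, since that often travels with the insert, and restore it if needed.
- If red drops too, which is unlikely, prepare both plasmids side by side with an endotoxin-free kit.

If you only need to count or sort transfected cells, go back to copGFP. If you switched to get a monomer for a fusion, mNeonGreen or mEGFP would be brighter. For fixed cells, staining can recover the signal, provided the antibody is validated for AcGFP1.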